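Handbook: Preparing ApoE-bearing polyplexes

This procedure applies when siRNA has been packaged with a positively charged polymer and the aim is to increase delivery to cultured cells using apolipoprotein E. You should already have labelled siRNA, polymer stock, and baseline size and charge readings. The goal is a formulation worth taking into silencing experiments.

Solid nanoparticle protocols apply polysorbate 80 before ApoE, but on polyplexes this can wipe out uptake while improving protein binding and leaving size and charge unremarkable.

1. Exclude the surfactant, because it can cost far more uptake than ApoE adds.
2. Calculate polymer mass in pg as pmol siRNA × nucleotides per duplex × N/P ratio × mass per protonatable unit. This sets the charge balance. For PEI, use 43 g/mol and start at N/P 7.
3. Combine in 10 mM HEPES, pH 7.2, and allow 30 minutes for assembly.
4. Incubate with 12.5 µg/mL ApoE for one hour at room temperature. Titrate later, as this amount is unoptimized.
5. Select by knockdown and trypan blue-quenched uptake against free siRNA and volume-matched uncoated polyplexes, because buffer measurements miss inactive particles.
6. Consider a hydrophobic polymer for better ApoE retention. Its uptake may rise by half or more, whereas PEI improves only slightly.

Supporting evidence is narrow, so check each new polymer and cell line. Gains in culture do not establish better brain delivery.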